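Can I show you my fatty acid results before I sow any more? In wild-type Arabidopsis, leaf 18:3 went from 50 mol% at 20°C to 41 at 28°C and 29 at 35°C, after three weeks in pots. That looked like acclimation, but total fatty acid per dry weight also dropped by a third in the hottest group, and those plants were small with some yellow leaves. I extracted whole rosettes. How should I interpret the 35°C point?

I'd treat the 35°C point as acclimation mixed with injury from heat or dry air. The fall at 28°C fits normal acclimation, and 29 mol% is plausible for healthy leaves at 35°C, but yellowing leaves lose their 18:3-rich chloroplast lipids, which would lower both 18:3 and total fatty acid. Stunting also changes the mix of leaf ages in a rosette.

Before sowing much more, I'd do the following:

1. Recheck your chromatograms. Rising 18:2 with a steady total suggests reduced desaturation. Express each fatty acid per dry weight too: losing 18:3 and 16:3 without gaining their precursors suggests chloroplast breakdown. Extra starch can also dilute the total.
2. Run green and yellow leaves separately from any remaining plants, measuring chlorophyll alongside. If healthy green leaves still give about 29 mol%, acclimation is much more convincing.
3. Next time, establish plants at 20°C for two weeks, then shift them to 28 or 31°C for 10 to 14 days at around 70 to 80% humidity. If you need 35°C, hold at least 80% throughout, since hot, dry air can draw water from leaves faster than roots supply it. That threshold is approximate, so check that a few pots stay green and keep growing. Allow at least 10 days here too, as 18:3 takes over a week to adjust.

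Mark the youngest leaves at transfer so you can harvest new growth of matching stage. Take five replicates at the same time of day, freeze immediately and add a 17:0 standard before methylation. Meanwhile, base your conclusion on 20 versus 28°C and report 35°C as a stress treatment, giving the humidity if you have it.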